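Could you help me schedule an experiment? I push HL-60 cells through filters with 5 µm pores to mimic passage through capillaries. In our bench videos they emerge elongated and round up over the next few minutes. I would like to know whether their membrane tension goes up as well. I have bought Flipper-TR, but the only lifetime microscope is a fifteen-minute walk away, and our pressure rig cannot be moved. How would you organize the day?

Do the fixing at your rig, because living cells may recover during that walk. Flipper-TR differences can outlast fixation if you stain first. Use 1 µM for 40 minutes at 37 °C, then filter straight into paraformaldehyde, 4% final, for 15 minutes. Rinse twice before leaving.

Fix unfiltered and ten-minute recovery aliquots identically, and look for a relative lifetime increase that fades with recovery. This is barely tested across cell lines, so also fix cells freshly swollen in half-strength phosphate-buffered saline. Trust a negative only if they read above matching full-strength controls.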